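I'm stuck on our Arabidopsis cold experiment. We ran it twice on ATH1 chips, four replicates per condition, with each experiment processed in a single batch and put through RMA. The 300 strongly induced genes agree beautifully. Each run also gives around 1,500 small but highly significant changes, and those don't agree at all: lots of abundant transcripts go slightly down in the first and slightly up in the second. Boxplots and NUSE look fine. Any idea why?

Most likely, RMA has left an intensity-dependent skew between conditions, and it bends differently in each run. A small shared bias becomes highly significant when replicates are tight. Your 300 genes are sound, but I wouldn't interpret the 1,500.

I'd consider these causes, in order:

- The conditions were handled as blocks within each batch. Extracting, labelling or washing all the controls first can slightly change the signal range, shifting bright probes together in either direction. Interleaving samples prevents it.
- The replicates shared a tray, chamber or harvest time. Abundant photosynthesis and ribosomal transcripts respond to light and time of day, so the changes could be real but unrelated to cold. The fix is matched lighting, simultaneous harvests and independently grown replicates.
- Strong one-way induction distorted the normalization. Alone, this should push the same way both times, so it is at most a contributor.

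Your QC wouldn't catch these, because RMA makes boxplots alike by construction and NUSE mainly detects individual bad chips.

The quickest check is an MA plot of cold versus control for each run, with photosynthesis and ribosomal genes coloured. If all bright genes drift together regardless of function, suspect processing, and compare raw intensities, cRNA yields and 3'/5' ratios with handling order. If particular pathways move while equally bright genes stay put, suspect growth or harvest conditions. Clock genes can help reveal timing differences, although cold also affects them.

If the plots tilt or curve, apply global rank-invariant set normalization to each run's RMA values separately. Discard the probe sets whose ranks vary most across arrays in four equal rounds, re-ranking each time, until 5,000 remain. Fit lowess (span 0.25) to each array's MA plot against the 25% trimmed mean across arrays, using only those 5,000, since fitting all genes could remove real induction. Subtract the curve from every probe set and check that the plots flatten.

Then use limma's treat() at about 1.3-fold. Report genes passing in the same direction in both runs. Avoid simply pooling them as eight independent replicates, which would overstate your precision.

You only need more arrays if the subtle changes matter. In that case, use at least three separate growth runs, swap chambers between them, and treat the run as the replicate.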